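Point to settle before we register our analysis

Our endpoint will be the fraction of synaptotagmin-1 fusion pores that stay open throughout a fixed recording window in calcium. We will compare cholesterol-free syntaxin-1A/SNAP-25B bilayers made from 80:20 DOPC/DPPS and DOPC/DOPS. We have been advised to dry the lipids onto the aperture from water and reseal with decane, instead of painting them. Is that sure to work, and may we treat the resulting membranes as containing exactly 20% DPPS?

The method produces working bilayers with these lipids and SNAREs, but it does not guarantee 20% DPPS. Decane may take up DOPC preferentially, so we will report starting ratios and analyze lipid as two categories.

Painting is excluded because DPPS does not dissolve in decane, an observation from the bench without solubility measurements behind it. Substitution is excluded because DOPS permits calcium-dependent pore stabilization by synaptotagmin-1, which DPPS largely prevents in cholesterol-free membranes.

For every recording, 5 µl of 30 mM lipid in water will be mixed with 1 µl of t-SNARE liposomes and vacuum-dried on the horizontal aperture for 60 minutes. We will mount the cup immediately, add trans buffer, press to clear the opening, add cis buffer, and reseal with plain decane. Nanodiscs will follow a cis buffer exchange.

The primary analysis will compare the persistently open fraction in 0.5 mM free calcium between the two lipid groups, with 0.5 mM BAPTA as the baseline and every membrane made by this one procedure.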